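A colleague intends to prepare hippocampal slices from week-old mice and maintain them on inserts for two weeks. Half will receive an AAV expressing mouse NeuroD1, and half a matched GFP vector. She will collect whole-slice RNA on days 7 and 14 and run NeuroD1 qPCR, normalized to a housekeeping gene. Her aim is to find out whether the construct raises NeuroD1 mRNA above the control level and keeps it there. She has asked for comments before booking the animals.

**Review**

The assay suits the aim. There is a known difficulty with NeuroD1 in this preparation, but it concerns using the transcript as a stand-in for neurogenesis. Untreated slices lose about nine-tenths of their granule cell production in a week while their total NeuroD1 mRNA hardly moves, for reasons that remain unsettled. Someone following that decline should measure doublecortin against freshly cut tissue, and someone claiming that a treatment alters it should count newly born cells.

Her question is whether a vector raises NeuroD1 mRNA. The quantity she measures is the quantity she cares about, and the ordinary procedure applies.

1. Divide slices from each pup between the two vectors and the two harvest days. Apply equal vector doses at the same time.
2. Collect several independent pools per condition, using four to six slices in each and keeping track of the donor animals.
3. Extract RNA and treat it with DNase. Run controls without reverse transcriptase, since leftover vector DNA can amplify and imitate overexpression.
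4. Choose primers within the coding region, so that they detect both the native and the delivered transcript. Check their efficiency with a dilution series.
5. Confirm that the housekeeping gene gives similar Ct values for equal RNA input in both groups.
6. Average the technical replicates, and subtract the housekeeping Ct from the NeuroD1 Ct for each pool. Subtract the mean of that difference in the same day's GFP controls to obtain ΔΔCt. With near-perfect efficiency, fold expression is 2^(−ΔΔCt).
7. Run the statistics on ΔCt values from independent pools, and report the fold change with its confidence interval for each day.

A clear increase on both days will show that the construct raises the whole-slice transcript level at both times, which is what she wants to learn. The plan is approved with NeuroD1 qPCR as its readout.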